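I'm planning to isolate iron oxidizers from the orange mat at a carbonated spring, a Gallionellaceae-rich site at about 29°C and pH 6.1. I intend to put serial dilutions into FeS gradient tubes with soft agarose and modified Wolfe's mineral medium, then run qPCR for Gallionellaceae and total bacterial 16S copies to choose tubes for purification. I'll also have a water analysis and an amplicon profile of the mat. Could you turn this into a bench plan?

Change the tube before you collect anything. Use liquid medium, and set the FeS to one side so that bare glass forms a shelf beside it. With a mat like yours, a semisolid overlay leaves Gallionellaceae at under a tenth of bacterial 16S copies, whereas a shelf makes them a large majority at high dilution.

Liquid over a flat plug gets you only partway. The shelf probably helps by letting cells settle where oxygen is available, although protection from sulfide could be the explanation instead. The construction is the same in either case.

1. Use your water analysis to match Na, K, Mg, Ca, inorganic carbon and pH. Supply 0.19 mM ammonium and 0.29 mM phosphate. This outperforms modified Wolfe's medium in shelf tubes, though which ingredient matters is unsettled.
2. In each 10 mL screw-cap tube, set a base of 1–2 mL of medium with 0.5% agarose. Keep part of this base free of FeS, since the exposed gel is where you want cells to settle.
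3. Combine FeS suspension and medium 1:1, add 1.3% agarose and autoclave. Hold the tube at about 45° while 0.5–0.8 mL sets on one side. The shelf is the uncovered agarose base, rather than the glass beneath it.
4. Cover with 4.0 mL of medium without agarose. An air headspace will give roughly 75 µM oxygen at the shelf.
5. Add 100 µL of mat diluted 10^-4, 10^-5 or 10^-6, and incubate at 29°C for 14 days.
6. Run both qPCR assays on shelf precipitates, and divide Gallionellaceae copies by bacterial copies. Expect a minority at 10^-4, so don't skip the higher dilutions.
7. Carry the best tube through three or four dilution series to 10^-7, which is a workable route to isolates.

This procedure can miss the spring's most abundant lineage. Confirm each isolate's purity and compare its 16S sequence with your mat profile before choosing which to study.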